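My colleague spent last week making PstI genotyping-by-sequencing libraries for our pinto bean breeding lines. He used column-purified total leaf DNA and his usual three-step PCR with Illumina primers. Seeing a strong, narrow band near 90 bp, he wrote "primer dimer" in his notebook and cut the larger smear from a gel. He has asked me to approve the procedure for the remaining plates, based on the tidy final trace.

I would hold off. Gel selection hides a short product whatever its source, and cannot undo its competition with the library during PCR. In bean PstI libraries, this band most likely comes from mitochondrial DNA. Partial annealing of the long primers is the inferred mechanism, unconfirmed by sequence.

He should carry water and total, nuclear, mitochondrial, chloroplast and lambda DNA through his protocol. Bands in water or lambda would indicate reagents. Bands only with total and mitochondrial DNA would support two changes.

First, he should wash out organelle DNA by suspending frozen, ground young leaves in 100 mM Tris-HCl at pH 8, 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. Ten minutes at 200 g pellets the nuclei for extraction, and the supernatant is discarded.

Second, he should anneal and extend together at 72°C, provided his primers are long enough. The program is 2 minutes at 95°C, about 24 rounds of 20 seconds each at 95°C and 72°C, then 5 minutes at 72°C.

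I would approve once the band fades and the smear persists before his 200 to 500 bp cut.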